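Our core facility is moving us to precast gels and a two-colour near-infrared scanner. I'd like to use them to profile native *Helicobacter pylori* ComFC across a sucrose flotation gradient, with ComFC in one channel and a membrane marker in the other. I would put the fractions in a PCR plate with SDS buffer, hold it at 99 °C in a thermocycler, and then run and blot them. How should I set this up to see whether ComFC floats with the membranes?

Leave the plate out of the thermocycler. Holding it at 99 °C amounts to boiling, which eliminates the native ComFC immunoblot signal with at least one antibody. That loss comes from sample preparation, so changing the scanner does not remove the risk. A bright membrane marker would not reassure you either, as it says nothing about how ComFC responds to heat.

Unboiled ComFC gives a modest band that is good enough to track through cell fractions. Keep the gradient cold, include protease inhibitors, and add SDS buffer only to the wells you are about to load.

Before using up fractions, check your own antibody on the input. Divide wild-type and deletion extracts into heated and unheated portions, run equal loads on one gel, and locate the band found only in the wild type. Check that the marker is readable unheated too. If ComFC appears in neither portion, measure your detection limit with folded, purified protein added to unheated extract.

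Unless heating matches or improves the specific band, load the entire gradient unheated.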